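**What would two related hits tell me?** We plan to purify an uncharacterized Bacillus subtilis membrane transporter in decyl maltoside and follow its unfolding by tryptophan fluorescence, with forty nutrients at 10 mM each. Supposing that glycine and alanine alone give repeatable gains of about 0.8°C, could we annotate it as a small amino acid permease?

**Best answer:** You would have compared many compounds on a single protein. That design can't separate a ligand from a general stabilizer, since either raises the melting point, and similar molecules may share either property. Your two hits could therefore be one nonspecific effect seen twice, leaving a wrong annotation in the database.

In detergent-purified mitochondrial carriers, 10 mM glycine or alanine can give about 0.5–1°C irrespective of what the carrier moves. The mechanism is unknown, so for your bacterial family this is only a suspicion, but repeatability and thirty-eight blanks won't dispel it.

Choose several members of that family with known, unrelated substrates. Test both hits on them and on your protein at 10 and 50 mM in the same detergent and buffer, each against its own baseline. Similar shifts throughout would mean probably nonspecific stabilization. A shift well above theirs would justify an uptake assay before you annotate.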